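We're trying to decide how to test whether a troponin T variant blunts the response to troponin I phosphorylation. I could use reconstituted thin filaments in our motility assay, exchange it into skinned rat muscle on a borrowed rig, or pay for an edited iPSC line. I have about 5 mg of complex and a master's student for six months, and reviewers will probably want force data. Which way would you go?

I'd exchange it into skinned rat muscle. That gives you force data, lets you control phosphorylation, and is realistic for a student in six months, provided you can secure regular rig time.

1. Spend the first two months learning the preparation and validating exchange with WT complex made the same way as the variant. Aim for at least 70% replacement, measured by a tag or mobility difference.

2. Exchange overnight at 4 °C at about 1 to 2 mg/ml. At 100 µl each, 5 mg gives 25 to 50 exchanges, so freeze single-use aliquots and reserve 0.5 mg for motility. With ATP present, kinases retained in fresh muscle can probably phosphorylate the incoming TnI, shrinking your PKA shift. Check by Phos-tag and, unless phosphorylation is already low, treat both groups with lambda phosphatase just before measuring (3,000 units/ml in EGTA-free rigor buffer with 1 mM MnCl2, one hour at room temperature), then wash well.

3. Over the next three months, measure force-pCa and ktr at a sarcomere length of 2.2 µm, before and after PKA. Start with roughly 8 to 10 preparations per group from at least five hearts, splitting each heart between WT and variant, and include no-enzyme time controls.

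4. Compare the size of the shifts directly, accounting for heart in the analysis. WT should fall by about 0.1 to 0.2 pCa units. Run Phos-tag on the preparations, because equal TnI phosphorylation, both before and after PKA, is what distinguishes a blunted response from poorer phosphorylation.

PKA also phosphorylates myosin binding protein C and titin. If you need to pin the effect on TnI, phosphorylate the complex beforehand, remove the kinase, and compare it with mock-treated complex, accepting the loss of paired measurements. Phosphatase would erase that difference, so try exchanging without ATP and confirm that the mock-treated TnI stays unphosphorylated.

Motility is the better lead if rig access is patchy, since it is already running and uses little protein, although the standard assay gives no force. I'd switch to it if you lack a reproducible WT shift by month three. An edited iPSC line is better for studying heterozygous expression or disease phenotypes, but editing could consume the whole project, and immature cells mainly express slow skeletal TnI, which lacks the PKA sites you want to test.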